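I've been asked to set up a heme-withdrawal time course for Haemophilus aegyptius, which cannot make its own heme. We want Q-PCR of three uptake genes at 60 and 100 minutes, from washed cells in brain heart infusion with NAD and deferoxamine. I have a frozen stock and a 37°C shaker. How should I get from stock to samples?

The assay is spelled out, but the growth before it is blank. Washing replaces the medium without resetting what cells have stored or used up. I remember that human cells raised in high glucose can show almost no peroxide-induced linking of the protein p53, even when treated in plain buffer, probably because their earlier feeding sustains repair.

My equivalent of that feeding is the seed's heme. With too little, I might get scattered measurements and overlook real regulation. Sensitive H. influenzae strains can give RNA too inconsistent for Q-PCR at their maximum count, with only a mild decline afterwards. I can only suspect the same of this relative.

I'll therefore try two-hour seeds at 0.1 and 2 μg/ml, since about 2 suits those sensitive strains. I'll plate every 30 minutes to 150 and compare RNA yields between independent cultures at both sampling times. Any reproducible dip will count against the earlier samples too. I'll keep the lowest concentration that sustains viability and gives repeatable RNA with clear induction.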